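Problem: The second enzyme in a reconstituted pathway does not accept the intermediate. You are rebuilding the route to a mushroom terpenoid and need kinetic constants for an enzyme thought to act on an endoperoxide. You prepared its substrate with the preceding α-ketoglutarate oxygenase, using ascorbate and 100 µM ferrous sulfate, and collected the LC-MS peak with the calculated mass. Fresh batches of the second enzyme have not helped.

An endoperoxide and its rearranged isomers have the same exact mass, so the collected peak may be the wrong substrate. Unbound Fe(II) can open the peroxide during preparation, and quenching with EDTA cannot reverse that.

Remake the intermediate with no added iron. Purify the oxygenase without chelators so that it brings its own metal, keep the other ingredients unchanged, and stop the reaction without acid. Run one small tube with 100 µM FeSO₄ alongside it, then overlay the chromatograms at the product mass. If iron replaces one peak with another, collect the peak from the unsupplemented reaction and confirm its structure before measuring kinetics.

This explanation fits peroxide chemistry but has little direct testing. Check it by treating some of the new material with Fe(II) and ascorbate alone and looking for your old peak.

Should the oxygenase need iron to turn over, load it and desalt it first. Should both preparations give the same products, keep your usual recipe and look elsewhere for the fault.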